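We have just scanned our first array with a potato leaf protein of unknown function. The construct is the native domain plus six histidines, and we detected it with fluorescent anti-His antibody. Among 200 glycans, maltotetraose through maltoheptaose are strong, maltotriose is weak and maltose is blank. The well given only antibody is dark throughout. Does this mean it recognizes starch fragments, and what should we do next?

Yes, that is the straightforward reading. A similar pattern would need caution with a maltose-binding protein fusion, because that tag binds maltodextrins itself and can stay on them despite 10 mM maltose. Such fusions call for maltotriose in the binding buffer and washes. Your construct carries only a histidine tag, which has no maltodextrin-binding site, and the antibody gives no signal by itself. You have no tag binding to suppress, and routinely adding maltotriose could weaken the interaction you want to measure.

Proceed with an ordinary analysis. Correct each spot for background, require agreement among replicates, and plot fluorescence against chain length. Repeat at several protein concentrations in the same buffer to see whether the order holds below saturation. Compare with any cellulose or dextran fragments on the slide to judge linkage preference.

You can describe the protein as binding malto-oligosaccharides and favoring longer chains under these conditions. For an affinity, titrate it with maltoheptaose by calorimetry. To learn whether it also binds intact starch, run a granule pull-down.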